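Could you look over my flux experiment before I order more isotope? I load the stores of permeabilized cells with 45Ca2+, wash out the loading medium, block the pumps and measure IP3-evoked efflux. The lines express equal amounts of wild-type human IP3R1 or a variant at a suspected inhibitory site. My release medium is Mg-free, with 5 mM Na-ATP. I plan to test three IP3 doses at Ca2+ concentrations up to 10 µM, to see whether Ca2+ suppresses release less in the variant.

A quick run of that design could label a defective variant normal. Saturating free ATP can make its inhibition look like wild type at all three IP3 doses. I would do the following.

1. Load as usual, then wash out the Mg-ATP thoroughly.
2. Make the main release medium Mg-free with 100 µM Na-ATP, near the EC50 of roughly 150 µM. Stimulate with 1 µM IP3.
3. Keep your low Ca2+ points and add 30, 100 and 300 µM, since inhibition will now need more Ca2+. Put extra wells where wild-type release falls.
4. Run parallel wells at 5 mM ATP. Use an appropriate chelator and measure free Ca2+ in both media, because ATP binds it.
5. Subtract matched no-IP3 efflux and compare initial fractional release rates. Confirm any separation at 10 µM IP3.

Similar activation with more variant release at high Ca2+ would support weakened inhibition. The masking evidence is limited to channel recordings at one site, so let the parallel wells establish whether it applies to your variant.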